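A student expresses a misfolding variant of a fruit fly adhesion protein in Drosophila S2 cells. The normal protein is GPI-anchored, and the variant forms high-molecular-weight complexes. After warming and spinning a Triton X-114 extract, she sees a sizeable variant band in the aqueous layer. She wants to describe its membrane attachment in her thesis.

**What might a quick reading get wrong?** It would label the aqueous band unanchored, although aggregates may simply conceal their lipid.

**What should she change?** She should unfold the unfractionated extract in 3 M guanidine for 45 minutes, dilute sixfold with Triton X-114 buffer, and only then partition it.

**When can she add the anchor-cleaving enzyme PIPLC?** She must first discard the aqueous layer and dilute the remainder twelvefold, because 0.5 M guanidine can prevent cleavage. Enzyme-dependent departure from detergent then indicates anchoring. These conditions may not transfer to flies, so she should also follow a known anchored protein.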